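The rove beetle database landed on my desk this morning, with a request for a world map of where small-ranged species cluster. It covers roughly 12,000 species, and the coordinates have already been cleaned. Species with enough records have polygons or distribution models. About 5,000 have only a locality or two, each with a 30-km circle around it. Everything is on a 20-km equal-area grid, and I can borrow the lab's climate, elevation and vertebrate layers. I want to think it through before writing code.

My reflex is to add up 1/A, the inverse of range area. But for 5,000 beetles, A mostly reflects how seldom anyone has caught them. One circle is 2,827 km², so its beetle gets 35 times the weight of a species covering 100,000 km². Every field station where someone sifted litter would glow.

Could I floor A at two circles? That still leaves 18 times. These beetles might really span tens of thousands of square kilometers, and the damping has to be on that scale.

So I'll keep every species and use 1/(A + c), beginning at c = 60,000 km², about twenty circles. Now the ratio is 2.5, and a one-site beetle still beats a million-km² species 17 to one. I'll total the weights by cell and call the top 10% of land centers.

I shouldn't take 60,000 on trust, since it was picked by eye with no test against true ranges. I'll lay out maps at 0, 5,000, 15,000, 30,000, 60,000 and 120,000 km². Just halving and doubling a small value could show me the same specks three times. I want the lowest c where the lone dots at collecting sites have mostly gone and the compact, well-documented centers are still there. Flightless mountain lineages need watching, because their ranges may really be tiny and too much damping would leave me with little more than species counts. I'll note which centers come and go.

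Some collector bias will survive, so I'll put smoothed record density alongside the result. Then I'll fit a random forest for log rarity using density, climate, elevation, realm and vertebrate rarity, tune it by spatial cross-validation, and predict with maximum density everywhere. I should be prepared to lose a sizable part of my center area. Anything new goes on the list of places to survey.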